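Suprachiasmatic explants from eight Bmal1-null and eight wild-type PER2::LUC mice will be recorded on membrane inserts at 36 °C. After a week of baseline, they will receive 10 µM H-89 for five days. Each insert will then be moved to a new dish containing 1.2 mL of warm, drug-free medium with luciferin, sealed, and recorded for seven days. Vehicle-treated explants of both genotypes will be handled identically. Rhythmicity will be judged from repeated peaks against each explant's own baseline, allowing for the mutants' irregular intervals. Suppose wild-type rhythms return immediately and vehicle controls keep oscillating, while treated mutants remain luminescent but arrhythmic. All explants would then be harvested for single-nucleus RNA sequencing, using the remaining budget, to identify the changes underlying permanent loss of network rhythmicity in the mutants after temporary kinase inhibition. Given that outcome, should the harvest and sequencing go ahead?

Continued luminescence makes tissue death an unlikely explanation, and the oscillating vehicle-treated mutants argue against handling or time in culture. Scoring against each explant's own baseline also guards against mistaking the mutants' usual irregularity for arrhythmia. The loss of rhythm can be accepted as real and drug-related. Calling it permanent after temporary inhibition, however, requires that the inhibition actually ended.

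The only removal step is one transfer into 1.2 mL of medium, which then stays sealed for a week. The wet membrane carries liquid with it, and tissue exposed for five days to a cell-permeant compound can retain drug and release it slowly. An illustrative carryover of 25 to 50 µL would leave about 0.2 to 0.4 µM H-89, before counting anything bound to tissue or membrane. That is far below the treatment dose, but it has no route out of the dish.

Does immediate wild-type recovery show that the residue is harmless? It does so only for a robust clock with intact cellular oscillators. Bmal1-null explants depend on intercellular coupling for their fragile rhythms, and that coupling relies substantially on cyclic AMP signalling, which H-89 inhibits through protein kinase A. A concentration that wild types ignore could plausibly keep mutants silent. Vehicle controls carry no residue and cannot test this. Continuing suppression would thus give exactly the reported pattern, and sequencing would then describe ongoing drug action while attributing it to a lasting network change. The tissue and budget needed to discover the mistake would both be gone.

Residual drug is not proven, and it may be too dilute to matter, but testing it costs only medium and recording time. The harvest should wait. All groups should receive several generous washes, spaced over a day or two, followed by another week of recording in fresh dishes. If mutant rhythms return, the loss was reversible and the sequencing premise fails. If they remain absent while washed vehicle controls oscillate, sequencing can proceed as a study of persistent arrhythmia.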